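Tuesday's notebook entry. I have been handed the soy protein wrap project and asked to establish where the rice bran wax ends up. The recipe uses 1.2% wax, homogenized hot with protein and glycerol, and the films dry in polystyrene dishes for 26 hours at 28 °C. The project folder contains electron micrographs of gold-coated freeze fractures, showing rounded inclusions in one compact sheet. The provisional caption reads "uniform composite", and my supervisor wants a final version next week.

What do those inclusions actually tell me? Some wax is inside, but I cannot say that it all is. A coated fracture mostly shows relief, and a waxy zone could run into the protein without a visible seam. Twenty-six hours leaves plenty of time for movement.

Above all, I need to see the wax itself across the thickness. I will color it with Sudan III before homogenizing and cast exactly as before, with a wax-free batch alongside. Then I will examine cross-sections by differential interference contrast at about 200×, looking for red bands at either edge. The blank will help me recognize optical edge effects. I must mark the dish side and inspect it just as carefully, because upward creaming does not rule out wax underneath.

On casting day, I will also leave a tube of dyed emulsion at 28 °C for at least 26 hours. A red cream layer would warn of segregation. The old micrographs cannot tell me whether the emulsion was stable.

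Next I will image the two faces separately by scanning electron microscopy at 1000–2500×. I am looking for porous crusts or irregular coatings on protein particles, over several fields in case coverage is patchy.

Water contact angle, gloss and water vapor permeability come last, each compared with the blank. A duller, less wettable, less permeable film would fit surface wax, although roughness and lipid chemistry also affect those readings. A missing infrared carbonyl peak would not exclude it.

Bands together with inclusions will mean "partly stratified, with some dispersed wax". Color throughout, with both surfaces agreeing, will mean "dispersed". The evidence for overlooked layers is narrow and qualitative, so either outcome is possible. Until then, my caption will say that globules were seen and no layers resolved, with enrichment at either face not excluded.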